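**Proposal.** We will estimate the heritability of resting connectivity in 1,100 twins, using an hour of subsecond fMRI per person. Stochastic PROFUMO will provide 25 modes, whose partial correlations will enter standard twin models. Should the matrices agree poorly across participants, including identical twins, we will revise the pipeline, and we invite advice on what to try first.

**Review.** Many readers would blame insufficient scanning, but an hour each makes that an unlikely explanation.

I notice instead that the model's complexity is settled without ever being varied. An undersized model reaches a compromise, and different samples may reach different ones. When DNA bears signs of two population expansions and the analysis permits one, sites with the same past can be assigned very different dates.

Your twins could resemble those sites. Compressing a network's distinct signals into one time course probably produces person-specific false edges, which twin models could count as unshared environment, lowering heritability.

Your fallback should be more modes. At this cohort size, 100–150 yield sparser and considerably more consistent connectivity than 25, adding overlapping subcomponents without sacrificing broad networks. Whether heritability also rises remains to be seen. Fit 100 and 150, and verify how many meaningful modes remain in the group and in individuals. Classic PROFUMO can drop all but about 40, and stochastic inference alone may be insufficient. Then match modes to your 25-mode reference, and carry both matched and additional modes into the twin analysis.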